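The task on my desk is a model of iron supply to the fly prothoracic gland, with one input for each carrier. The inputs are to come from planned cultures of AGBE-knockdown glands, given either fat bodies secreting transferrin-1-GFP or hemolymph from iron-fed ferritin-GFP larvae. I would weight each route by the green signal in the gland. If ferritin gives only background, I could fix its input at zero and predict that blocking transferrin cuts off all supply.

That zero would build the prediction into the model without support. Cultured AGBE-knockdown glands show no detectable GFP after receiving this hemolymph, yet their signs of iron starvation ease. Hemolymph from iron-fed transferrin-1 knockdown donors works nearly as well. Green intensity cannot supply my weights.

I need a functional readout first. These glands accumulate red-fluorescent heme precursors, so I'll request the following.

1. We'll grow Fer1HCH-G188/+ donors with 1 mM ferric ammonium citrate or with 120 µM BPS to chelate iron.
2. We'll keep brain-ring gland complexes for 24–48 hours at 25 °C, using 100 µl hemolymph per 1 ml Schneider's medium containing 10% fetal bovine serum. Plain medium gives the baseline, and the transferrin-secreting fat bodies give the positive control.
3. We'll capture both colors. Red drops substantially with iron-fed donors and persists with depleted ones. If only the fat bodies rescue, we'll revisit dose and loading. If nothing does, we'll fix the cultures before I fit anything.
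4. We'll add wells with 1 mM ferric ammonium citrate alone, which doesn't rescue in culture, and with the transferrin-knockdown hemolymph, verifying that those donors' fat bodies have lost their effect.
5. We'll strip ferritin from that hemolymph and ask whether rescue stops. Purified ferritin, with and without iron, will test whether it is enough alone.
6. We'll measure gland iron, since my model needs amounts and neither color gives them. Glands deficient in the trafficking protein Evi5 collect transferrin-GFP while staying starved, and their red declines when larvae eat the iron-free hormone 20-hydroxyecdysone.

What should I call the second input? Ferritin fits best, but the case for its uptake is circumstantial. I'll enter it as a transferrin-independent hemolymph input, estimate its size from the iron measurements, and rename it ferritin if removal abolishes the rescue.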